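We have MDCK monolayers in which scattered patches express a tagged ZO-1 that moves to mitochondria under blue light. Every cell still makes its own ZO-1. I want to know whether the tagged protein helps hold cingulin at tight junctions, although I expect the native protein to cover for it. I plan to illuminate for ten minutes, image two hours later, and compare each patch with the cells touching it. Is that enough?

Film cingulin before, during and immediately after illumination, then follow its recovery. Pulling a scaffold away suddenly can break complexes that also contain native protein, and released partners may return within an hour, well before your planned image.

The touching cells may be disturbed too. Measure cytoplasmic cingulin in a fixed-size circle clear of membranes, moving outward cell by cell on every side, and take your reference where the signal levels off. Include unlit cultures and illuminated cultures lacking the fusion. The evidence comes from one fly scaffold, so establish the timing yourself.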